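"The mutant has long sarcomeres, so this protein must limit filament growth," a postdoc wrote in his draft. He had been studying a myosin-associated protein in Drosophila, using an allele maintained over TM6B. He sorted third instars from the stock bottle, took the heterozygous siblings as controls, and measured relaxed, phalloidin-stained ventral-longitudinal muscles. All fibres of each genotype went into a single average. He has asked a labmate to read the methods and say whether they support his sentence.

They do not yet support it. TM6B siblings carry Tubby, a body-shape marker that shortens sarcomeres and their filaments, so normal muscle could look elongated beside theirs. He needs non-Tubby controls of the same background.

He also needs comparable sizes, because sarcomeres keep lengthening as third instars grow. Using one muscle, such as VL3, and constant pinning tension, he should first plot sarcomere length against whole-fibre length in both genotypes. Experience elsewhere is inconsistent, which makes this local check necessary. He should then lock in an interval where they overlap, for example 400–500 µm, and dissect enough new larvae to absorb losses. The comparison should use per-larva averages from that interval, with exclusions counted and fibre lengths checked for balance. Should the allele alter fibre length itself, he should show the full data as well and weigh the animals.

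Even a persistent difference could be indirect, because muscles that contract less can acquire longer sarcomeres. Before writing about filament growth, he should measure crawling and stain myosin to see whether the A-band changes.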